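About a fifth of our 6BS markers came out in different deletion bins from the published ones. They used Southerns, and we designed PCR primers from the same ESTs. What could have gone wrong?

Most likely your primers and their probes are detecting different copies. A Southern reveals several related loci, each scored as a separate fragment, while PCR may pick out just one or merge several into one band. In order, I'd consider these causes:

1. The primers amplify a paralogue or the 6A or 6D copy. A product that persists in nullisomic 6B can make a marker look falsely proximal. Redesign with a base specific to the intended copy at the 3' end.

2. A stock is mislabelled or rearranged. Suspect this if the disagreements hinge on one line, and check it with established markers, C-banding or fresh seed. These checks can miss a small retained distal fragment, so also confirm that its markers are present in every line with a smaller deletion. If they aren't, suspect such a fragment or a wrong breakpoint order, and place them using the other lines.

3. Failed reactions were scored as deletions, which shifts markers distally. Repeat with an internal control in each tube.

4. Some published assignments are wrong, since faint or overlapping fragments are hard to score.

The quickest check is to BLAST the ESTs and primers against the Chinese Spring reference, count the copies, and order your markers by position. Then rerun the discordant ones on euploid, the three group 6 nullisomic-tetrasomics and ditelosomic 6BL. A specific marker should fail only in nullisomic 6B and the ditelosomic.

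If a marker passes and fits the reference order, keep your assignment and report the difference. Save Southerns for any important ones that remain unresolved.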